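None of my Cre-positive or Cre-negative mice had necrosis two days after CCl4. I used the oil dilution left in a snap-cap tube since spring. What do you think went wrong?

Most likely the CCl4 evaporated and you injected mainly oil. It is very volatile and escapes through snap caps and into plastic. Since the Cre-negative mice were spared too, genotype is an unlikely explanation.

Make a fresh dilution on the day, in a fume hood, using a glass vial with a PTFE-lined screw cap. A usual dose is 10% v/v in corn or olive oil at 5 to 10 µL/g intraperitoneally, giving 0.5 to 1 mL/kg of CCl4. Mix well and fill syringes just before injecting.

Try it on two or three Cre-negative mice, within your approved protocol, before committing another cohort. Expect ALT in the thousands at 24 hours and obvious centrilobular necrosis at 48 hours. If that works, the old tube was the problem. Otherwise, check these in order:

- The dose may be miscalculated. Confirm that the mL/kg figure refers to neat CCl4, because applying it to the mixture gives a tenfold underdose.
- The injections may have leaked or gone under the skin, although this rarely affects every mouse. Use a 25 or 26 gauge needle and pause before withdrawing.
- The necrosis may have been overlooked. Look for pale pink hepatocytes lacking nuclei around central veins in two lobes, and run ALT on any saved serum.

Send the old tube to halogenated waste, and use new mice for the repeat, since these may have had a partial dose.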